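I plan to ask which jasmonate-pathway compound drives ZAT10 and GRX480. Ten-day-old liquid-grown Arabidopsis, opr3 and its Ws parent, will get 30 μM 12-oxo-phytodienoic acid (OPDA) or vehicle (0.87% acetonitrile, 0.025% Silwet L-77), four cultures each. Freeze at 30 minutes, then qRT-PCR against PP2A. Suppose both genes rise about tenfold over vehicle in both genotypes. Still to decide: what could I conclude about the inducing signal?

Your comparison relies on opr3 making much less jasmonoyl-isoleucine (JA-Ile) from applied OPDA than Ws does. The block is incomplete, since the allele can leak and an OPR2-dependent bypass exists. To explain equal induction, however, that trickle would have to match the intact pathway or saturate both genes within 30 minutes. That is unlikely, and a JA-Ile-driven response should be clearly weaker in the mutant.

Silwet, acetonitrile and handling can also induce these stress genes, but each genotype has its own vehicle control. That correction could mislead if their baselines differed greatly, so compare the PP2A-normalised levels as well as the ratios. Shared handling is unlikely to create a tenfold difference.

You could reasonably conclude that induction does not need OPR3, and that the signal is most likely OPDA itself or a derivative made without OPR3, acting independently of conversion to JA-Ile. The experiment would not distinguish OPDA from such derivatives, or specific perception from its electrophilic reactivity. Measuring JA-Ile or an early JA-Ile-responsive transcript such as JAZ10 would be a useful confirmation of the block.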